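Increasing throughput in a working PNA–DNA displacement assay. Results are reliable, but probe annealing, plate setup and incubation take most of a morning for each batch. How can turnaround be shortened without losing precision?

I would first take annealing out of the daily routine. Anneal one large batch at 1 to 5 µM and freeze single-use aliquots in low-binding tubes, protected from light. Compare a thawed aliquot with fresh probe for background and response, since PNA can aggregate on storage.

Then work on the remaining steps:

- For setup, keep standards and controls ready in strip tubes, dispense one probe master mix, and start reactions with a multichannel pipette. Transfers of at least 5 µL protect precision.
- For incubation, record one full time course and choose the earliest time at which your lowest standard reaches a plateau. Prewarm the reagents and reader, and prepare the next plate during the run.
- If the plateau comes late, try fitting slopes over the first 5 to 10 minutes. This needs tight control of timing and temperature, so endpoints are safer for manually loaded full plates.
- If the reaction is still limiting, try doubling the probe concentration or running 5°C warmer, though warmth can also weaken toehold binding. With a DNA input and a short PNA toehold, consider ten bases when you next order probe, since the rate can keep rising beyond the six that suffice for all-DNA probes. Recheck background and specificity after any of these changes.

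If sample numbers are the real constraint, a 384-well plate at about 20 µL per well helps, provided you have suitable dispensing equipment.

Before switching, run the old and new protocols side by side on three days, with blanks and low, middle and high samples in triplicate. Keep the changes that preserve your coefficient of variation and detection limit.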